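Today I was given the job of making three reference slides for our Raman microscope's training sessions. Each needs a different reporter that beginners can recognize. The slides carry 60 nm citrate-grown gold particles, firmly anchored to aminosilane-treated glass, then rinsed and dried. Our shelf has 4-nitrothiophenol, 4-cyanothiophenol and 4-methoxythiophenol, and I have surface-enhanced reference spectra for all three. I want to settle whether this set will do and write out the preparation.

The methoxy compound gives me a moment's pause. When citrate gold is suspended in water, the particles stay apart through charge, and thiols weaken that charge as they displace citrate. Electron-donating substituents, which have negative Hammett constants, preserve it poorly. Methoxy, at −0.27, could cost me most of a suspended batch during centrifugation.

These particles, however, are anchored to glass before they meet any thiol. They are not free to collide and settle, so I have no dispersion to protect. I can choose by spectrum in the ordinary way, and my plan is as follows.

1. I will overlay the reference spectra and mark what identifies each. Nitro has its strong band near 1336 cm⁻¹, and cyano has one near 2225 cm⁻¹. Methoxy should be recognizable from its ring bands and the absence of those two markers.
2. In the fume hood, I will prepare a fresh 1 mM solution of each thiol in ethanol.
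3. I will record a background spectrum from every slide and keep a spare slide untreated as a blank.
4. I will soak each slide for about an hour in its own covered dish, using separate tweezers to avoid carrying one reporter into another.
5. I will rinse off the unbound thiol with ethanol and dry the slides under nitrogen.
6. I will collect spectra at several spots per slide, starting at low laser power because strong illumination can alter the coating, particularly the nitro one.
7. I will compare the results with the references and the blank, then label each slide with its reporter and acquisition settings.

If all three give clear, repeatable spectra that a beginner can distinguish, the set will do, with methoxy included.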